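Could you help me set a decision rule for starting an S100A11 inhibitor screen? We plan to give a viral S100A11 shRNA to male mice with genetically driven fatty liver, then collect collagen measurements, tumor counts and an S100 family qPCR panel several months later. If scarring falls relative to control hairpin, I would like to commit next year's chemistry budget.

A quick yes could fund a screen against the wrong protein. In Pten-deficient liver, a month of S100A11 shRNA also lowers S100A10 protein, which qPCR misses. Silencing S100A10 cuts diet-induced fibrosis and increases tumor counts, so I'd have a suspicion, no more, that it was flattering your result.

Blot both proteins in your livers at one month and at harvest. If S100A10 drops, my first try would be another hairpin. If it stays down, knock down S100A10 alone, since labs disagree on its effects, especially on fat, and restore it during S100A11 knockdown. Release the budget if the benefit survives with S100A10 intact.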